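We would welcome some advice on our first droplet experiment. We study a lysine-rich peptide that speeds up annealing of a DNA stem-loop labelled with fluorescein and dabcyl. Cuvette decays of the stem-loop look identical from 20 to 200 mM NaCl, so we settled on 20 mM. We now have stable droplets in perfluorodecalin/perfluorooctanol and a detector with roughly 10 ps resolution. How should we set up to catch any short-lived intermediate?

Your most useful change is to move to 150 mM NaCl. A flat salt series in cuvettes does not carry over to these droplets, where low salt can reshape the stem-loop's decay. The resulting misfit could look like the intermediate you hope to find.

1. Use 1 µM stem-loop, and supply every aqueous line with 25 mM Tris (pH 7.5), 150 mM NaCl and 0.2 mM MgCl2. Predilute peptide and DNA before they meet.

2. Establish that droplets reproduce the cuvette lifetimes and amplitudes of stem-loop and duplex, with and without peptide. The salt level is only a starting estimate, so go higher in both if needed.

3. Make sure the peptide still binds. If it requires low salt, switch to a better-passivating surfactant and revalidate.

4. Verify that an equilibrated mixture stays unchanged down the channel.

5. Fit reacting samples to the two fixed, normalised references, including the instrument response. If residuals appear transiently, use F = (1−α−β)F_start + β exp(−t/τ) + αF_product with one shared τ, where α is the product fraction and β the intermediate fraction. Check against longer stopped-flow traces, because a bright intermediate can resemble duplex.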